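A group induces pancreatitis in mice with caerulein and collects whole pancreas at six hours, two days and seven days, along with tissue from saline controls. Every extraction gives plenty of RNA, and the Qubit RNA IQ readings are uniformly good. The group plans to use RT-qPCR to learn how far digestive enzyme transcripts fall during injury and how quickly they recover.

Most people would accept those readings and calculate fold changes against a reference gene. To see why that can fail, follow the RNA from tissue to signal.

Pancreatic RNase cuts RNA during collection. If breaks occur randomly at a rate b per nucleotide, a target of length L survives with probability exp(−bL). Only survivors amplify. Each cycle multiplies product by 1 + E, where E is fractional primer efficiency, so a delay of d cycles means (1 + E)^d times less template. At full efficiency, three cycles represent an eightfold loss. Since b and L differ among transcripts, normalization need not cancel this loss, and damage that varies with disease stage resembles regulation.

The quality check must therefore respond to breakage. Electrophoresis measures fragment size, whereas IQ measures dye binding and can stay high in badly degraded RNA. Ribosomal fragments may retain enough structure to bind the dye, although that explanation is untested. The evidence is slim and concerns neonatal pig islets, whose RNA should be presumed degraded on culture days 0 and 1, with an RNA integrity number (RIN) near 2 to 3. Mouse pancreas needs its own check, which follows from this reasoning.

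First, record how acinar-rich each specimen is, and treat it as suspect until tested. Second, measure RIN on a Bioanalyzer or TapeStation before reverse transcription, or look for sharp, unsmeared 28S and 18S bands on a denaturing gel. Third, require similar integrity across groups, regarding 7 or more as good, 5 to 7 as doubtful and below 5 as poor.

Fourth, before trusting IQ alone, compare it with RIN and reference-gene Ct in extracts ranging from intact to ruined. Fifth, plot raw reference Ct against RIN at equal input to confirm that your cutoff removes delayed samples. Sixth, exclude or recollect failures. An indispensable time point can be assayed with short amplicons, which survive more often, but remains exploratory.

Finally, report RIN and exclusions by time point. With IQ alone, describe integrity as unconfirmed.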